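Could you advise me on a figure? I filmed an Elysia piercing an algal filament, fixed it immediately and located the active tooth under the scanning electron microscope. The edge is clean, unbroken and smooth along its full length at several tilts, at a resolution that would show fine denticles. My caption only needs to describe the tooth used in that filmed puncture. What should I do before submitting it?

Scoring just the active tooth is customary, and it falls short when the score stands for a whole animal or species. Other teeth, even old descending ones, may carry denticles, so those claims require a survey of both limbs.

Your caption concerns one particular tooth, and you have examined it properly. Nothing on another tooth could change its description, so go ahead. Choose a view showing the entire edge, add a scale bar, and give the resolution and tilt angles. Then write, "The active tooth had a smooth cutting edge."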